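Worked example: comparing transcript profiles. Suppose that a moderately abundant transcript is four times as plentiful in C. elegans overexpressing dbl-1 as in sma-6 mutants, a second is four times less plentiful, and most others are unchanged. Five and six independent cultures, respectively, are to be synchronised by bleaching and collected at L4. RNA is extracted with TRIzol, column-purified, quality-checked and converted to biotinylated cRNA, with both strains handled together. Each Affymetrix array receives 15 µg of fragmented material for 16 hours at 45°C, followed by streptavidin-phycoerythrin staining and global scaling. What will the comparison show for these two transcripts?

I start with what this array workflow expects, since it was largely developed on mammalian RNA. It needs intact, polyadenylated messages, probes that match them, and samples similar enough for one scaling factor to make them comparable.

Worms have a tough cuticle, so I wonder first about extraction. Incomplete lysis could favour some tissues over others, but TRIzol with the usual freezing and vortexing works well on larvae, and both strains are handled together. Recovery would have to differ severalfold between strains for particular transcripts to erase these changes, which seems unlikely. Many worm messages are also trans-spliced, but that alters the 5′ end, while labelling starts from an ordinary poly(A) tail.

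Next I consider scaling, because one strain is long and the other small, and RNA per animal may differ. Loading equal masses removes that difference, and global scaling would mislead only if much of the transcript population shifted in one direction. Here most transcripts are unchanged, so its assumption holds.

Finally, I ask whether hybridisation will report the ratios faithfully. Background flattens differences among rare transcripts, and saturation flattens them among very abundant ones. A moderately abundant message should lie between those limits. The second transcript's starting level is less clear, and its change could be understated if the lower value approaches background, but nothing given suggests that it does.

I therefore expect the first transcript to appear clearly higher in the dbl-1 overexpressors and the second clearly lower, with log2 ratios near +2 and −2 against a bulk centred on zero. Arrays often compress ratios somewhat, so roughly threefold to fourfold in each direction would be unsurprising. Five and six independent cultures should resolve both changes.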